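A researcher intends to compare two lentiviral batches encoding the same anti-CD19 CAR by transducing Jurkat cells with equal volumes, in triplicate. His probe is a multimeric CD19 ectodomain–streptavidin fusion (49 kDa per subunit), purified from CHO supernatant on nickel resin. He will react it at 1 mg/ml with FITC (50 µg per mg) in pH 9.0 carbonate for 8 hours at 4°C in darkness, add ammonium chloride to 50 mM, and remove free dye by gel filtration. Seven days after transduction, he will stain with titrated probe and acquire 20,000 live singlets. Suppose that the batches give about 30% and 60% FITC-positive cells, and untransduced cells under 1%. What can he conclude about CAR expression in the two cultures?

Let's start with where this labelling recipe comes from. It was developed for antibodies, and it relies on a protein that tolerates pH 9, has spare lysines outside its binding site, and is much larger than free dye. Our fusion easily meets the size requirement, and streptavidin supplies a sturdy scaffold with additional lysines. CD19 is less robust than IgG, but pH 9 at 4°C is fairly mild.

Could FITC still spoil the epitope? Per milligram, we have about 130 nmol of dye and 20 nmol of subunit, so we offer six dyes per subunit, of which roughly one to three might attach, scattered over many amines. To lose staining, we would need to disable most CD19 arms across the multimers. Partial damage is cushioned by avidity and titration, and staining 60% of a culture shows that plenty of activity survives. We might miss some very dim cells, but the same probe stains both cultures, so that is unlikely to create a twofold gap.

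Could the probe instead be sticky? Quenching and gel filtration deal with free dye, and untransduced cells below 1% put background far beneath either result.

He can therefore conclude that about 30% and 60% of the cells display CD19-binding CAR, and by day seven this should largely reflect stable expression. At equal volumes, the second batch yields about twice the proportion of CAR-positive cells. That indicates a higher functional titre on Jurkat cells, though it does not mean twice as much CAR per cell.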